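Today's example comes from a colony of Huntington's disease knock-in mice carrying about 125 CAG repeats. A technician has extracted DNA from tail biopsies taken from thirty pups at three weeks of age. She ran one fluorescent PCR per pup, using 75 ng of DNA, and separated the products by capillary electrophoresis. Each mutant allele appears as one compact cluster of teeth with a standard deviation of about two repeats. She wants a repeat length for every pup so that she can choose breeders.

Can she trust one reaction per mouse? Think about when she could not. In an old animal's brain, the repeat has expanded to many different lengths. Local peaks in that broad distribution change position and height between PCRs, possibly because only a few of the long templates amplify. Anyone tabulating those peaks needs independent reactions for every animal.

But this is tail DNA from weanlings. Nearly every mutant copy is still close to the inherited length, so whichever copies amplify, they give much the same answer. Her traces agree, since a standard deviation of two repeats is about the baseline width for an allele this long. The teeth are stutter, which even a single template produces.

So she should genotype as usual. She checks the size standard, takes the tallest tooth in each cluster, and converts its size to repeats against a control of known length. She records one number per pup, good to about a repeat, and reruns only weak or failed reactions. Then she chooses her breeders.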